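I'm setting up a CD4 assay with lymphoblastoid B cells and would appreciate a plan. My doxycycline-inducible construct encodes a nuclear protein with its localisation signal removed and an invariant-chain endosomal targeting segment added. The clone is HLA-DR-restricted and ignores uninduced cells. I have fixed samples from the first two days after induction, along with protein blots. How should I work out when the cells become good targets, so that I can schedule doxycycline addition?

The invariant-chain segment is the important detail, because it sends newly made antigen directly to the compartments where class II is loaded. Induction gives a misleading picture of replenishment when a stable protein sits in the nucleus and feeds class II slowly from an accumulating pool. In that case, you would strip established presenters and follow recovery. Your construct bypasses that slow route, and you want the time from induction anyway, so use the samples you have.

1. Make sure that the fixed cells have been quenched and washed. Fixation keeps presentation from advancing during the assay.
2. Incubate 100,000 targets with 2,000 T cells per well for 18 hours and measure interferon-gamma.
3. Include a peptide titration, so that you can distinguish a presentation plateau from a saturated clone.
4. Subtract the response to uninduced cells and plot the remainder against time since doxycycline addition, using the blots to confirm expression.
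5. Choose the earliest time that gives a strong, reproducible response.

Expect recognition within roughly half a day, although your own curve should set the schedule.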